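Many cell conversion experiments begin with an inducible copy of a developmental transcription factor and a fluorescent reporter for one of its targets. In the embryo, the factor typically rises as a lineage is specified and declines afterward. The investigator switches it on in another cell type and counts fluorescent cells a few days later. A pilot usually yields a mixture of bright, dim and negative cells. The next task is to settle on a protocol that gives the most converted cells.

Begin with a single pulse, and adopt more only after a direct comparison shows a benefit. Topping up the factor seems a natural way to rescue dim cells, but it can abolish the response altogether. Zebrafish fast muscle shows robust kdrl:GFP after one Etv2 heat shock and essentially none after four spaced 12 hours apart.

1. Locate the responsive period by inducing once at different ages.
2. Time the decay of both protein and transcript, and the onset of the reporter. Closely spaced pulses may amount to continuous exposure.
3. Compare one, two and four pulses, holding the start and endpoint constant. Treat controls lacking the transgene identically.
4. Add several days of continuous induction, with and without withdrawal. This matters especially in human cultures, which can convert while ETV2 remains on.
5. Score early markers, mature markers, cell death and the health of native tissue.
6. Verify origin and function, since reporter counts overstate conversion.

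Support for the harm of repetition is qualitative and comes from one ubiquitously overexpressed factor. It may not apply to weaker or restricted expression, or to factors that maintain identity.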